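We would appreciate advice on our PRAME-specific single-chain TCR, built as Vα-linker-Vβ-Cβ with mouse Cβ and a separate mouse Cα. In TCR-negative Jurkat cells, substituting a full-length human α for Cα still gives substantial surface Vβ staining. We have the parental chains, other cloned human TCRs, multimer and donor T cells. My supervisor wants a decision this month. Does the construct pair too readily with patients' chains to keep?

The usual first move would be to screen more α chains alone and drop the construct if they rescue it. Nearly all will, since they have no other partner. Decide on what survives competition.

Make a CDR3α point mutant and verify that, with Cα, it expresses but loses multimer binding. Run both versions alone, with Cα, with α, with α and β, and with α and Cα both with and without β. Use parental and several unrelated human α chains, since mouse constant regions exaggerate pairing. Choose a full-length nonparental β from another Vβ family. It may cut your signal severalfold.

Read your construct's Vβ for mispairing only where Cα is absent, and multimer throughout. Binding restored to the mutant by parental α reveals Vα replacement. You want little of that, and strong unmutated binding with competitors present.

Confirm in donor cells, comparing mutant plus parental α with mutant plus Cα. Use titrated peptide and processed antigen, because saturating peptide magnifies responses. If replacement persists, try a disulfide between Vα and the linker's C-terminal end. Evidence is limited, so judge against your replicates.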